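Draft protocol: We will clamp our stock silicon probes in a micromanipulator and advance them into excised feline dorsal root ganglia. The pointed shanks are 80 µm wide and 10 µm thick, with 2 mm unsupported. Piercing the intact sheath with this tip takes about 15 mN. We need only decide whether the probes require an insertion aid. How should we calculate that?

Comments: A rounded target raises the question of whether the tip stays put. A column whose end can wander carries about an eighth of its pinned load, which is probably why apparently adequate shanks buckle on ganglia.

However, that error can only turn a failure into a false pass. These shanks carry under 6 mN even when pinned. They may well skate, but the decision would be the same, so the ordinary calculation is enough.

1. Calculate I = wt³/12 from the width and thickness.
2. Evaluate π²EI/(KL)² with E = 169 GPa, L = 2 mm and K = 0.7.
3. Record that 5.7 mN falls short of 15 mN, and specify an insertion aid.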